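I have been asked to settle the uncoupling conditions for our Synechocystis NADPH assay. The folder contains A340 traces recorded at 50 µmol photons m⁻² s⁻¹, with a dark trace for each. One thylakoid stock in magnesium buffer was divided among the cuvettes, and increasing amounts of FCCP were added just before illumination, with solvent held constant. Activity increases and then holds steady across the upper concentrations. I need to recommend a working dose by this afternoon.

My first question is whether the treatment could have changed light capture from one cuvette to the next. That happens when cyanobacterial membranes are uncoupled by washing off F1 with EDTA, because phycobilisomes leave too. Under weak illumination, the lost absorption hides much of the gain, and I would have to restore the antennae before believing a flat dose response.

Here the uncoupler was FCCP, which carries protons across the membrane without stripping proteins from its surface. Every cuvette received the same stock in the same buffer. Whatever antennae were lost during isolation were lost equally from all of them, so I have no dose-dependent antenna loss to correct.

I can therefore read the curve at face value. I will calculate dark-corrected initial slopes, plot them against FCCP concentration, and recommend the smallest dose safely within the steady region. I see no reason to go higher, since excess uncoupler can inhibit electron transport. My note will state the chlorophyll concentration and light intensity for which the dose was chosen.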